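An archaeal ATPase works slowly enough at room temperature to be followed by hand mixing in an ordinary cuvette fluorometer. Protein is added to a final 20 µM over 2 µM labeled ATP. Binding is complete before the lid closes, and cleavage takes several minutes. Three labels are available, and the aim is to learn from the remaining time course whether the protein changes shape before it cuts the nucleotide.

Use the label whose diphosphate Kd lies furthest below 20 µM, provided its triphosphate binds promptly and is hydrolyzed. The reason follows from what the cuvette contains at each end of the recording.

Take free nucleotide as the baseline. At the first reading, a fraction fT is bound as triphosphate with enhancement ΔFT, giving fT × ΔFT. At the last, a fraction fD is bound as diphosphate, giving fD × ΔFD. If a slow shape change is followed by rapid cleavage and product equilibration, one exponential connects these levels, with amplitude

A ≈ fD × ΔFD − fT × ΔFT.

Excess protein makes fD ≈ [E]/([E] + Kd). Suppose fT = 1, ΔFT = 1 and ΔFD = 1.25. A Kd of 1 µM then gives A ≈ +0.19, 5 µM gives zero, and 20 µM gives about −0.38. The same step can therefore rise, disappear or fall, and greater overall brightness cannot undo the cancellation. Measure each diphosphate's affinity directly.

Because cleavage waits on the shape change, their rates coincide. To order them, use ATPγS with that label and confirm negligible hydrolysis over those minutes. A remaining slow phase favors a change preceding cleavage.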